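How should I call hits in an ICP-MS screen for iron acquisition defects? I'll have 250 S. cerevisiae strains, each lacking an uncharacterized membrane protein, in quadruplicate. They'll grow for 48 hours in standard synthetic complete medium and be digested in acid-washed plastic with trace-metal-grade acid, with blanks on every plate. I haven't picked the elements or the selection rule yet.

Stray iron is the usual fear, but your clean digestion and blanks cover that. The harder problem is that you are hunting for failures in a system with feedback. A well-fed cell may compensate for a lost route well enough that the nutrient's level tells you little, while something it has no use for shifts freely.

A low-iron rule could therefore reject even a strain lacking FET3 or FTR1. Looking for compensatory cobalt, manganese or zinc can fail too. Oddly, those deletions can raise molybdenum by 20–100% with the others unchanged. The reason is unknown and the evidence is confined to synthetic medium, while other labs do see iron or copper fall in uptake-impaired strains.

Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn. Pilot FET3, FTR1 and CTR1 deletions and iron-limited wild type to see whether Mo rises in your hands. After correcting for biomass and plate, subtract the reference median and divide by the robust standard deviation. Start with cutoffs of +3.5 for Mo and −3.5 for Fe or Cu, accepting any one. High Mo alone points first to iron or copper supply, whereas accompanying low K and Mn suggest mitochondria. Confirm candidates by chelator sensitivity and iron-regulon induction.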